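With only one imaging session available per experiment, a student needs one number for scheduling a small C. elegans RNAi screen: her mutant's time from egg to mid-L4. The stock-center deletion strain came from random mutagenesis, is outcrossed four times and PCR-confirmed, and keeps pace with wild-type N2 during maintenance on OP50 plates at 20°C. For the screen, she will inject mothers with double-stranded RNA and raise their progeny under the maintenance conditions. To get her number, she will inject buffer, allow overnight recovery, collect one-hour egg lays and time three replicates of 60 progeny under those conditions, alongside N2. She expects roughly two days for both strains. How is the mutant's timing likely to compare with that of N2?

The first thing to consider is the strain's background. Four outcrosses leave roughly 6% of the unlinked mutations, plus those near the deletion, and PCR does not exclude them. However, any effect they or the deletion have on growth is already present in the strain that keeps pace with N2. Routine maintenance could hide a difference of an hour or two, but a large delay would show up over successive generations.

That observation might not carry over if the screen changed the worms' environment. Feeding RNAi, for example, would introduce different bacteria and plates. Here the RNA is injected, and the progeny stay on OP50 at 20°C, so they grow under the same conditions in which the strains already match. Injection can briefly disturb the mothers, but she allows overnight recovery, and the buffer injection reproduces that handling. Individual knockdowns may alter development, although that would be a result of the screen and would not make her baseline wrong.

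Precision also looks sufficient. A one-hour lay adds only about half an hour of uncertainty either way, while L4 lasts roughly ten hours and its middle portion a few. If mutant mothers hold their eggs slightly longer, timing from laying already includes that offset. With a spread of two or three hours among individuals, 60 progeny will fix each replicate's mean to well under an hour, and three replicates will show how much it varies between runs.

I expect the mutant to reach mid-L4 at essentially the same time as N2, roughly two days after laying. She should go ahead as planned and schedule imaging from the time she measures.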